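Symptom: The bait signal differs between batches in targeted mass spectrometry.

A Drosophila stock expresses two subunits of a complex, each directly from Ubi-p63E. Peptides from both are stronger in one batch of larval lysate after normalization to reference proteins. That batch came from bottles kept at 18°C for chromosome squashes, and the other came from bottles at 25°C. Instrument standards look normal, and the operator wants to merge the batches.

The difference may be real, so do not scale it away. Ubi-p63E products can be more plentiful after growth at 18°C, even though GAL4/UAS output usually drops. Support is confined to jointly expressed MSL1 and MSL2 at 86Fb, so confirm it for your subunits. Grow replicate bottles at both temperatures, match sex and stage, and process them together within the instrument's linear range. Divide normalized cool values by warm values. If the ratios consistently exceed one, treat the batches as different doses and collect future samples at one temperature.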